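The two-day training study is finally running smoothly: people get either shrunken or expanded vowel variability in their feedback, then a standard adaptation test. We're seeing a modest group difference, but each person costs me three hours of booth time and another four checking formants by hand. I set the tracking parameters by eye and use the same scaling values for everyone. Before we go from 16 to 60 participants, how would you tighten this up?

I'd put most of the effort into automating the formant checks and verifying what people actually hear, using your 16 as the test set.

1. Choose tracking parameters by rule. Record about 20 tokens per vowel, sweep the LPC order or formant ceiling, and keep the setting with the smoothest plausible tracks. Lock it for both days, since retuning can itself change measured variability.
2. Review only flagged trials. Use Montreal Forced Aligner for boundaries and Fast Track or scripted Praat for formants. Flag track jumps, odd durations and values beyond about three robust SDs, then inspect those plus a random 5%, blind to group. Don't delete outliers automatically, because variability is what you're studying. Aim for 30 minutes per person.
3. Validate against your hand measurements. Each person's variability and adaptation scores should agree, with no bias by group.
4. Keep common scaling values, but choose them from the delivered ratio of heard to spoken scatter, measured offline from the audio. Tracking error weakens shrinking more than expansion, and even gain 0 can leave roughly half the scatter. Rigs may differ, so if yours shrinks too little, pilot gain 0 and raise it only if the ratio is clearly below your goal. Report everyone's ratio, and decide now to exclude shrinking participants at 1 or above. Individual scaling is only worthwhile if your hypothesis concerns absolute error size. Do recompute vowel centers daily, since a stale center adds a steady shift that people will adapt to.
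5. Trim booth time using existing data. Drop baseline and adaptation trials in reanalysis and see when the estimates deteriorate. Leave training length alone unless its effect clearly plateaus early.
6. Preregister one outcome, such as adaptation over the last 30 hold trials, with baseline variability as a covariate, and balance the groups on that and sex.

Check power before committing, because 30 per group gives 80% power only for a d of about 0.74, and an estimate from 16 people is very loose. An unaltered group would tell you which manipulation matters, but I'd add it only if you can recruit beyond 60. Run three people through the final pipeline first, and if the procedure changes, treat the original 16 as a pilot.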